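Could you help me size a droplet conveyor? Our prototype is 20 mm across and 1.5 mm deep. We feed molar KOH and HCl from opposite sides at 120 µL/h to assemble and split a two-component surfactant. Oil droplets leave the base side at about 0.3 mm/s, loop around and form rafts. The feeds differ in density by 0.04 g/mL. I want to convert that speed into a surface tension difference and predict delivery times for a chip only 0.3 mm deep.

Hold off on the conversion until you know how much of that speed belongs to the surfactant. Molar feeds can drive loops on their own, and the possible drivers scale very differently with depth.

With depth h, width L, feed rate Q and the viscosity μ of water, your prototype gives these estimates.

- Pumping, Q/(hL), is about 1 µm/s.
- Buoyancy, Δρgh³/(48μL), could exceed 1 mm/s before dilution.
- Marangoni flow, Δγh/(4μL), would match your speed at roughly 0.02 mN/m.

That last calculation returns a number whatever drives the flow. Yet making the layer five times thinner at fixed gradients slows Marangoni flow fivefold and buoyant flow 125-fold. A wrong attribution could make your delivery times about 25 times too short.

Work through the following at the prototype's depth and feed rate.

1. Keep KOH and HCl running and leave out one surfactant component, then the other. Loops that persist in both runs do not need the assembled surfactant.
2. For these and the complete mixture, average particle image velocimetry over about two minutes and compare speeds. Separately record where rafts form and break up. You may find that the feeds provide transport while the surfactant provides packing.
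3. Exchange the inlets to confirm that the loops follow the solutions.
4. Substitute water for each feed, then both. This shows what injection alone does, but cannot separate density from chemistry.
5. Bring both feeds and the bath to one density with an additive of little surface activity, allowing for any viscosity change. Weaker loops would support buoyancy. Omission alone cannot establish it, because neutralisation heat, salt gradients and any emulsifier are still present.

Fit Δγ only to the motion that depends on the surfactant, and treat it as approximate because the flows can interact. Tensiometry on separate solutions supplies only an upper bound. Finally, check your prediction in a 0.3 mm layer before ordering chips.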